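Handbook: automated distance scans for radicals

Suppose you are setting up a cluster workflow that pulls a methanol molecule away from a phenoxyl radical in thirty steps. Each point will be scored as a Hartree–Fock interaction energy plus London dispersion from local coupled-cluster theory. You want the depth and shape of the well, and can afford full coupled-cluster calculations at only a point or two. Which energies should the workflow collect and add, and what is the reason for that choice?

The usual workflow takes both HFLD terms from one restricted determinant, which lets a requirement of the dispersion step dictate the reference energy too. That can cost accuracy. For halobenzene radical cation–water complexes, unrestricted Hartree–Fock (UHF) is better on average by roughly 0.3 kcal/mol than restricted open-shell Hartree–Fock (ROHF), and by roughly 0.7 than quasi-restricted orbitals (QROs).

The difference sits mainly in the Hartree–Fock term, because dispersion hardly changes with the reference. Nobody knows why UHF does better. Its advantage also isn't established for neutral aromatic radicals such as phenoxyl, so step 4 decides your case.

1. Collect UHF energies and form E(complex) − E(phenoxyl) − E(methanol), with each fragment in the full basis of the complex. This corrects for basis set superposition.
2. Add dispersion computed with QROs, since this step needs a restricted determinant. For high accuracy, use TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation. As precautions, skip pair natural orbital (PNO) extrapolation and use no larger basis for this delocalized radical.
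3. Log ⟨S²⟩ for the complex and the radical. If it departs from 0.75 by more than 0.2, compute the ROHF and QRO totals too. Strong spin contamination can make UHF the worst choice, although evidence for this is slight and the threshold is only a warning.
4. Compare all three totals with converged canonical or DLPNO-CCSD(T) near the minimum. Do so even if ⟨S²⟩ is clean, which doesn't guarantee that UHF is best. Don't substitute MP2, whose preferred reference can differ from HFLD's.
5. Inspect the DLPNO-CCSD(T) local energy decomposition for a large nondispersive term that the triples don't offset. HFLD omits both and relies on their cancelling.

Scan with UHF if it proves accurate enough, or with a restricted reference if that is clearly closer. If all three miss or the cancellation fails, use full DLPNO-CCSD(T) with basis and PNO extrapolation.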